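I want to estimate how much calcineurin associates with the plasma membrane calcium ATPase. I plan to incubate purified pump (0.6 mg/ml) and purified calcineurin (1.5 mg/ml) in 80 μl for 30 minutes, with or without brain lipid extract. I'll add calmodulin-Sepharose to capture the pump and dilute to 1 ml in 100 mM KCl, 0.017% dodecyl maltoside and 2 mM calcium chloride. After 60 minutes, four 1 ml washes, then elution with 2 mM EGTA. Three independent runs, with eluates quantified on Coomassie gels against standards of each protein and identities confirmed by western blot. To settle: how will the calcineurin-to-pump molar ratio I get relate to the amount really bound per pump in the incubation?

Could calcineurin reach the eluate without touching the pump? Yes, because it binds calmodulin with nanomolar or tighter affinity in calcium. It will load directly onto the beads, survive the washes and elute with EGTA, with or without lipid. The input is roughly 1.5 nmol calcineurin to 0.35 nmol pump, so with enough bead capacity the eluate could approach 4:1 even with no association. Replicates and westerns won't expose this, although a calcineurin-only run will. I should capture through an anti-pump antibody or tag instead, keeping that control. As planned, the ratio will probably greatly overstate binding, mainly reflecting the input amounts and each protein's capture by calmodulin.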